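A gelatin-based ink that casts into a firm slab can be over ten times softer when printed in a bath of microparticles, probably because particles lodge inside and melt out. Estimates from castings miss this. A rule established on one preparation tends to credit another with properties it lacks.

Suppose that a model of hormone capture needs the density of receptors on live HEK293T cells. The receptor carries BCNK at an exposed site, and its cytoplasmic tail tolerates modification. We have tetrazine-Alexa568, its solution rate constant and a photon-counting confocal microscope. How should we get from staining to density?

The rate constant, like the casting, describes another preparation. Applied to cells, it may overstate the fraction stained and give the model too few receptors.

Live-cell labeling can consist of a burst of one to two minutes and a slow rise, yielding about 20% with 1.6 µM dye for five minutes on ice. More dye can injure cells, and longer or warmer incubation gains little. Reports are mixed, so determine the fraction locally.

Fuse eGFP to the tail and stain as above. Measure each fluorophore's brightness by fluorescence correlation spectroscopy, first unquenching the dye with excess BCNK. For each channel, divide mean membrane counts by dwell time and brightness.

If this gave 12 dyes and 48 eGFPs, allowing for dark eGFP would give 48/0.8 = 60 receptors, with 20% labeled. Divide 60, rather than 12, by the membrane area in the focus.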